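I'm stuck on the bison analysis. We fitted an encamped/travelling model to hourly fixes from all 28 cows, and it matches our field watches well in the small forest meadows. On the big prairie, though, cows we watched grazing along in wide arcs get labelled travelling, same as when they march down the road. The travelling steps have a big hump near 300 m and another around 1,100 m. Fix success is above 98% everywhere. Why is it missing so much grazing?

Most likely your cows have three movement patterns and the model has room for only two. In small meadows, grazing means short steps and frequent turns, so it looks encamped. On the prairie, a cow can graze steadily forward, and those longer, straighter steps look more like travel. The hump near 300 m is probably that mobile grazing, and the one near 1,100 m true travel.

The quickest check is to pull out the steps from your field watches. If prairie grazing falls around 300 m and road marches around 1,100 m, you have your explanation.

Then refit all 28 cows with three states. Start the step means at your current encamped estimate, 300 m and 1,100 m, with standard deviations of roughly 150 m and 500 m for the last two. Centre their turning angles on zero, more tightly for travel. Try 20 to 30 perturbed starts and keep the best likelihood. Judge the result by the pseudo-residuals and agreement with your watches in each habitat, since AIC tends to favour extra states regardless.

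If watched grazing turns up in both humps, see whether they correspond to different seasons or herds, and if so let mean step length depend on that. If grazing and travel simply overlap, supply some watched hours as known states in momentuHMM, keeping the rest for validation. Failing that, a cutoff at the trough between the humps is a defensible fallback, reported with its error rate against the watches. Some hours will contain both behaviours and stay ambiguous whatever you do.

Take care when adding up grazing time, because encamped probably includes resting and ruminating as well as meadow grazing. I'd report encamped, mobile grazing and travelling separately. If the collars record activity, adding that as a data stream is your best chance of separating lying from feeding on the spot.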